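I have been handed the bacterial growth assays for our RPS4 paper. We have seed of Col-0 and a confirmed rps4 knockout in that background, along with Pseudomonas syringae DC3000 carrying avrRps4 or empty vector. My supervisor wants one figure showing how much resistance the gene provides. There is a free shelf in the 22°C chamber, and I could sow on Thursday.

That shelf could cost me the phenotype. At 22°C the knockout can resist about as well as Col-0, partly because Columbia's SNC1 gene compensates. At 24°C the backup should fail, leaving the knockout fully susceptible and Col-0 still resistant. So I need 24°C for both growth and infection. I can't go much warmer, since Col-0 loses resistance too by 28°C.

I'll put a logger among the rosettes and keep light and humidity steady. At four weeks, I'll infiltrate both genotypes with each strain at 5×10⁴ CFU/mL, then count on days 0, 2 and 4. Protection is the mean log10 count with empty vector minus that with avrRps4. My figure will show Col-0 protection minus knockout protection, labeled with accession and temperature.

This window rests on one laboratory's work, and results elsewhere are mixed, so I'll use the free shelf for a matched 22°C set and repeat the comparison. If both genotypes stay equally protected at 24°C, I'll try slightly warmer before writing "redundant" anywhere.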